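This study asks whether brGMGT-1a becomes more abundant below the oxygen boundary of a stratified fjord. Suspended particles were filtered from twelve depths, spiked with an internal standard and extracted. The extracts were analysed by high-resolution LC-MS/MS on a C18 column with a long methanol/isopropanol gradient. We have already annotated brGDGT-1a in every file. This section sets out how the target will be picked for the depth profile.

Under these conditions, brGMGT-1a is expected just after brGDGT-1a, although bridged isoprenoid tetraethers precede their counterparts. An early window would therefore miss it. We will extract m/z 1019.994 within 3 ppm and look first for two maxima, about 0.4 and 0.7 minutes after brGDGT-1a, before scanning the remaining trace. Both will be integrated if MS/MS shows suppressed loss of a whole alkyl chain, which separates the target from its isomer brGDGT-1b. Because these offsets rest on one method, we will measure our own with a characterised extract.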